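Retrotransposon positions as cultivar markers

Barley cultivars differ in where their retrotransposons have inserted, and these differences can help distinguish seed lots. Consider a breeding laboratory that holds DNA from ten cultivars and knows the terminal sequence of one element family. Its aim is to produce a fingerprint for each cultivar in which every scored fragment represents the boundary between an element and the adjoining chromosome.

Such boundaries can be amplified with an outward element primer and a walking primer that share a 5' tail. The walker continues with ten degenerate bases and ends in a six-base palindrome. Roughly 20 cycles at 72°C allow only the element primer to work. One to three cycles annealing at 55–65°C then admit the walker. After a 20- to 30-fold dilution, the tail alone primes 23–29 further cycles.

Judged by binding sites, this scheme should fail in barley. That judgment overlooks efficiency, since each variant in a 0.5 µM walker is present at only about 0.5 pM. A boundary fragment must obtain one unlikely walker extension, but an unrelated fragment must obtain two. Discrete bands are consequently expected to be authentic boundaries.

The chief variable is the number of cycles that admit the walker. Additional ones let background build, and five is the ceiling.

The mechanism remains an inference from limited work in maize. For barley, confirm that omitting either first-round primer abolishes the bands, and sequence some cloned fragments to find the element's end.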